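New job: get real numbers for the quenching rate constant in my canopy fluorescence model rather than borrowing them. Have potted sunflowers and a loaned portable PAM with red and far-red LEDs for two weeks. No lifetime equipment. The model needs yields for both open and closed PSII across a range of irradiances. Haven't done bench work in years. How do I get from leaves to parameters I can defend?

Use the PAM to get relative rate constants, since absolute ones require a borrowed lifetime. Measure kN separately for open and closed centres, as it may be lower when open.

First toggle far-red on a fluorescence standard. It can brighten the measuring light, inflating Fo′ and hiding quenching, so divide far-red readings by the on/off ratio.

After two days' practice, dark-adapt six to eight plants overnight and record Fo and Fm. Step through about eight red irradiances from 50 to 2,000 µmol m⁻² s⁻¹, waiting for steady state (usually 5 to 15 minutes) before recording Fs, Fm′ and far-red Fo′ (never calculated). Then record F′ and another Fm′ with centres reopened. Keep gain, measuring intensity, geometry and leaf temperature fixed.

Subtract PSI fluorescence (roughly 30% of Fo) throughout. Setting kF + kD = 1 gives kP = Fm/Fo − 1, kNclosed = Fm/Fm′ − 1 and kNopen = (Fo/Fo′ − 1) × Fm/Fo. Fluorescence yields are then kF/(1 + kNclosed) and kF/(1 + kNopen + kP).

Quenching can relax during reopening, so regress Fm/F′ − 1 on kNclosed using each leaf's nearly simultaneous reopened pairs. The slope should match kNopen/kNclosed.

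Fit both constants against absorbed light per plant, and report sensitivity to your assumed kF (commonly 0.05) and PSI fluorescence.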